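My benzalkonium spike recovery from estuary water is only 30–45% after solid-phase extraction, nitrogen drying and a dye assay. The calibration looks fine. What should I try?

My best bet is that the benzalkonium is staying on the cartridge. It binds strongly to residual silanols on C18, and plain methanol often won't remove it all. Try eluting with two 5 mL portions of methanol containing 2% formic acid, letting each soak for a minute. Evaporate the acid and check the assay pH afterwards.

If that isn't enough, consider these next:

- It may be sticking to bottles, tubing, filters or sediment. Use polypropylene, rinse the empty bottle with your eluent and pass that through the cartridge. If you filter after spiking, extract the filter with acidified methanol too.
- Anionic surfactants and humic material may be concentrating alongside it and competing with the dye, which a clean calibration wouldn't reveal. Pass the methanolic extract through a strong anion exchanger and keep the flow-through. Washing the loaded SPE cartridge with 5 to 10 mL of pure water also removes interfering salt.
- The dried residue may not be redissolving. Evaporate at about 40 °C, stop as soon as it's dry, and vortex with a little methanol before adding water. Match that methanol in the standards.

You can locate the loss in one batch. Split one water sample and spike duplicate portions before extraction, after elution or just before the assay, keeping an unspiked pair for subtraction. Low recovery from the last spike means assay interference. If that one is fine but the post-elution spike is low, the loss is in drying or redissolving. If only the first is low, it's in the bottle, filter or cartridge, and assaying a bottle rinse and a second elution will narrow it down.

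Should recovery stay below about 70%, switch to a polymeric weak cation-exchange cartridge, loading near pH 7 and eluting with the same acidified methanol. For persistent interference, use HPLC with UV detection or LC-MS. Whichever you choose, spike with the same benzalkonium product you calibrate with, because longer chains are lost more readily.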